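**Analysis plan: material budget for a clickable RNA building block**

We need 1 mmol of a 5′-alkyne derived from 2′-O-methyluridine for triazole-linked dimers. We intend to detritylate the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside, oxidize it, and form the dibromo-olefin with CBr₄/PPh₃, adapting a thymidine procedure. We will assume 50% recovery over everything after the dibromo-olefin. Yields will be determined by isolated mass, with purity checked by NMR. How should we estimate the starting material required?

The budget must rest on a different route. With its base unprotected, this uridine gives extremely little dibromo-olefin and a highly polar compound that neither heat nor time converts, so thymidine yields would badly overstate our supply. We will adopt the entire N3-benzoyl sequence:

1. Before detritylation, apply benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature.
2. Detritylate for one hour in 3% trichloroacetic acid/dichloromethane with triethylsilane (3.1 equivalents).
3. Oxidize with IBX (2.5–2.6 equivalents) in acetonitrile for two hours at 85 °C, behind a shield. Cool, filter, and co-evaporate with anhydrous acetonitrile.
4. Premix CBr₄ (2 equivalents) and PPh₃ (4 equivalents) in dry dichloromethane for 30 minutes at 0 °C. Add the aldehyde dropwise at 0 °C, then stir for two hours at room temperature.

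We expect about 50–55% over the last two steps and 35% over all four. The downstream allowance must also cover benzoyl removal. The requirement is 1 ÷ (0.50 × 0.35), or 5.7 mmol, so we will start with at least 6 mmol.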